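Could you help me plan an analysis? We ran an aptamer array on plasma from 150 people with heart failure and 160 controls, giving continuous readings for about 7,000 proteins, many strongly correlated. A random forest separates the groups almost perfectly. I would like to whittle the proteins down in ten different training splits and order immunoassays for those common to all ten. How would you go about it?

Rank by Gini importance averaged across 20 independently seeded forests per split. SHAP can classify just as well yet leave nothing common to all ten, because one slip below the cutoff removes a protein. Others' experience is inconsistent, so tally selections both ways using the same splits.

Cut each descending curve at its knee, refit, and save the overlap for up to five rounds. With separation as clean as yours, a few proteins can hold AUC up while useful ones disappear. If your top-scoring round leaves only a handful, revisit earlier rounds before ordering.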